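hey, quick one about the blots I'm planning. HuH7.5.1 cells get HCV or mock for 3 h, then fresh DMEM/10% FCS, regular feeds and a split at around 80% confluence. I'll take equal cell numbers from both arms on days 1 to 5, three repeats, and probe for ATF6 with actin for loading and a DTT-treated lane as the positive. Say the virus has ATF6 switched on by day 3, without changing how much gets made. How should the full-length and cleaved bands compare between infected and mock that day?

Think about what a mock cell goes through before you lyse it. It gets three hours of mock inoculum, then fresh medium, and keeps dividing. If it became crowded and short of glucose, its glycosylation would falter and it could activate ATF6 by itself, shrinking your contrast. That takes real depletion, though, and your regular feeds and split at 80% should prevent it. A split is a brief disturbance, and ATF6 sits inside the cell, out of trypsin's reach, so I wouldn't expect that to rival sustained infection.

The infected cell, meanwhile, is making viral proteins at its ER and remodelling those membranes. By day 3, on your assumption, ATF6 is being released from BiP and travelling to the Golgi, where S1P and S2P cut it. The freed N-terminal piece enters the nucleus and is degraded fairly quickly. Could it vanish before you measure it? A long wait after removing the stress could do that, but the virus stays in the cell while you collect and count, so the stimulus persists. With ordinary cold handling and prompt lysis, the short lifetime mainly limits how strong the band gets. Since synthesis is unchanged, the extra processing also draws down the precursor pool.

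So on day 3, relative to actin, you should see a weaker full-length band at about 90 kDa and a stronger cleaved band at about 50 kDa in infected cells. Mock should show mostly full-length protein with little or no fragment. The fragment's gain needn't match the precursor's loss, and the changes will probably be milder than with DTT, which should confirm the fragment's position. Use whole-cell lysate and an antibody recognising the N-terminal region so that you see both forms.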